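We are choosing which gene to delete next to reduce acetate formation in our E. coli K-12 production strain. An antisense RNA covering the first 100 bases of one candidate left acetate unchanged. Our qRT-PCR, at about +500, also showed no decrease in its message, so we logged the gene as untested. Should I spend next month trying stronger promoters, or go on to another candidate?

Postpone that choice until you have measured the binding site. It can be depleted while RNA at +500 remains, so your knockdown may already work. Amplify from about +20, within the target, to about +180, beyond it; neither antisense nor plasmid carries both primer sites. If this signal falls strongly, confirm reduced enzyme activity and move to another candidate. If neither falls, work on the construct. Results on local depletion are mixed, and E. coli may clear the entire message, so run both positions together to find out.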